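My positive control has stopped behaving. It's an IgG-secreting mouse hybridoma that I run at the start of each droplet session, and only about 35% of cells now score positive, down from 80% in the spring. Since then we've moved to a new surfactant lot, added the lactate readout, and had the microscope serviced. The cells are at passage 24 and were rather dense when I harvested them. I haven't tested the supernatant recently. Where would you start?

I'd start with the cells. An overgrown hybridoma secretes poorly, and by passage 24 non-producers may be taking over. Thaw an early vial now, and split the current culture to about 2 × 10⁵ cells/mL.

Meanwhile, run purified IgG in cell-free droplets at a few concentrations, with and without the lactate reagents, and compare with your spring calibration. If the curves match, the optics and probe are fine, though clearing the lactate reagents takes live cells. These are the causes in the order I'd suspect them:

- The dense harvest may have left cells stressed or dying. Retest after two or three days of log growth, harvesting below about 8 × 10⁵ cells/mL with viability above 90%. Recovery would settle it.
- The line may have drifted. Wash both cultures, seed equal numbers and measure supernatant IgG by ELISA after 24 hours. Low output from healthy late-passage cells points to drift, and intracellular IgG staining will usually show a negative population. Switch to the early stock, and test for mycoplasma too.
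- The lactate reagents may be raising background, stressing cells or fading your probe. Mouse B cells plus lactate mix can destroy Alexa Fluor 647, apparently by oxidation, though hybridomas may differ. Run one suspension with and without the reagents, and if you use that dye, look for whole-droplet intensity falling only in occupied droplets. If the positives return, titrate the reagents down and retest, or run the control without them.
- The service may have changed illumination or acquisition settings. Your standards would then look different even without lactate reagents, so check the settings and recalibrate the threshold.
- The surfactant may be affecting viability or droplet stability. Compare lots side by side if you have any of the old one, or ask for a replacement lot.

Your existing traces offer a quick clue. Provided the dye isn't fading, normal secretors alongside a larger flat population suggest dead cells or non-producers, whereas uniformly weaker signals suggest detection or general stress.

If you have no good early vial, subclone by limiting dilution and bank the best producer. From then on, split the control the day before each session, replace it every ten passages or so, and include a purified IgG standard.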